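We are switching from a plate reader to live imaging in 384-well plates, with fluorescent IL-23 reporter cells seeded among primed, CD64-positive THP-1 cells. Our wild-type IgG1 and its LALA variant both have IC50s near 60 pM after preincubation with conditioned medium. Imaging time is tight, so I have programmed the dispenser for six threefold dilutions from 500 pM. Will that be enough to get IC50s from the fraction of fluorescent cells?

Probably not, because your highest dose may only reach the LALA midpoint. Plan on about 60 pM for the wild type and 300-1,200 pM for LALA.

Preincubation lets antibody occupy IL-23 before the contest with receptors starts. Under your microscope, neighboring cells will keep releasing concentrated IL-23 for hours, which seems to demand much more antibody however you detect the response. The wild type makes up the difference by attaching to CD64 on those cells. Don't count on it beating its original IC50, though.

Reprogram the dispenser for twelve threefold dilutions from 120 nM, which is 100 times the upper estimate. Deliver antibody with the stimulus. To save imaging time, find the response peak in antibody-free wells first, then image the titration only at that time. Fit four-parameter curves with both plateaus visible, average log IC50s across runs, and give each antibody's change from 60 pM along with the ratio between them.

Treat these figures as range-finding estimates, since support comes from just one cytokine and producer line. Running a conditioned-medium titration on the imager will show whether the new readout itself moves your baseline.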